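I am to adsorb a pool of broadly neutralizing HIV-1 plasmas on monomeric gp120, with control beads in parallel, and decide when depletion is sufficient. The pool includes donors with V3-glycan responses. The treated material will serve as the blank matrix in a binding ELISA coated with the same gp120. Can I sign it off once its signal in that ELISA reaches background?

The standard routine is to adsorb and confirm by ELISA, and its weakness is that losing gp120 binding doesn't guarantee losing N332-dependent neutralization. Some broad plasmas keep most of their titer after the beads, yet lose titer on supersite glycan knockouts. Reports vary among labs, so if I were assigning epitopes I would check these donors with single and double knockouts in at least four backgrounds.

This material, however, is going into a binding assay on the very protein used to deplete it. Nobody will infer a neutralization target from it. Any antibody that neutralizes without binding that gp120 has no bearing on its use as a blank, and the ELISA measures exactly the property I need. Knockouts couldn't change my decision.

I'll run the adsorbed pool beside the control-bead pool and HIV-negative plasma at the working dilution, repeating with fresh beads if binding persists. Once it matches the negative plasma while the control-bead pool stays positive, I'll aliquot it and sign it off.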